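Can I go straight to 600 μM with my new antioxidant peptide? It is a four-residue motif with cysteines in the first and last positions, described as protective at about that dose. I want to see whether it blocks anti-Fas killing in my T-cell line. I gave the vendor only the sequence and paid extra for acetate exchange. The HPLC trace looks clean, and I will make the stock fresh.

Check the ends on your certificate first. Vendors default to free termini (H- and -OH), but published sequences often omit their caps. A peptide like yours can protect when capped yet kill cells when uncapped, however clean or fresh it is. If yours is uncapped, expect damage at 600 μM and reorder it N-acetylated and C-amidated.

The evidence is limited, so titrate the peptide alone from 10 to 600 μM under your assay conditions. Attempt rescue only at doses retaining about 90% or more of the untreated viability signal after blank subtraction.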